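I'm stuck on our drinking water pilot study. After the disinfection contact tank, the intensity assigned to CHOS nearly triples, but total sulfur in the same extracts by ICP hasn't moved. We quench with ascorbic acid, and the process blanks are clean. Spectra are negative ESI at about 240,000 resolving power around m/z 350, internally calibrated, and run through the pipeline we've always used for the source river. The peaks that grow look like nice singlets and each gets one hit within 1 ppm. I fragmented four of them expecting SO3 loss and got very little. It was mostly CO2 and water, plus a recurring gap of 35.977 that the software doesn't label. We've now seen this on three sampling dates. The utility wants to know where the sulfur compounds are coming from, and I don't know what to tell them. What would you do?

These are very probably chlorinated disinfection byproducts misassigned as CHOS, or merged with real CHOS peaks. The 35.977 gap is HCl loss, and flat total sulfur and scant SO3 loss both fit. Your river pipeline probably excludes chlorine, so its single hit is just the only formula it was allowed to find. At your resolving power, ions within about 1.5 mDa can also look like one clean singlet.

1. Check the raw spectra of your four precursors. One chlorine gives a partner at +1.9970 with about 32% of the parent's height, and two give about 64%. One sulfur gives only 4.5%, at +1.9958. You won't cleanly resolve those positions, so rely on the heights. Intermediate values suggest a mixture.

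2. Reassign samples from before and after the tank, allowing up to three chlorines and requiring isotope confirmation. Start from unfiltered peak lists, since the chlorine-37 partners may also have been misassigned. The CHOS increase should largely disappear.

3. Match your measured gaps against losses containing Cl, and also P and F, before any formula filter discards those that contradict the assignment. For doubtful peaks, fragment the M+2 partner and look for a loss of 37.974. Adsorbable organic halogen measured across the tank would give independent confirmation.

4. If some increase survives with convincing sulfur isotopes and sulfur losses, run tank influent with and without chlorine and quench to see which step produces it. Extract promptly, as some byproducts decay even after quenching.

Meanwhile, tell the utility that there is no good evidence of a sulfur source, and that you are confirming a likely chlorination signal. Such byproducts are expected, and these intensities alone don't establish concentration or health risk.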